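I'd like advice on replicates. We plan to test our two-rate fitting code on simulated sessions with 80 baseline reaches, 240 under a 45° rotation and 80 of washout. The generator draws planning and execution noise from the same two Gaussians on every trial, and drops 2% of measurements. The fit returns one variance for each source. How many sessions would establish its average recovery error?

Imposing one noise structure across a session can push errors into the fitted values. Dengue prevalence estimates can likewise run high when blood measurements are assumed to behave identically across hospitals, probably because local differences get counted as cases.

In people adapting to rotations, planning noise appears to grow with the fast state, so constant-variance fits assign too much to execution and too little to planning. That bias needs a gap between the assumed noise and the real noise. Your generator uses unchanging distributions, so the assumption is true by construction.

Keep your fit. Run about 100 sessions per parameter setting and calculate the standard deviation of the recovery errors. For a 95% margin d on their mean, you need roughly (1.96 × SD/d)² sessions in total.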